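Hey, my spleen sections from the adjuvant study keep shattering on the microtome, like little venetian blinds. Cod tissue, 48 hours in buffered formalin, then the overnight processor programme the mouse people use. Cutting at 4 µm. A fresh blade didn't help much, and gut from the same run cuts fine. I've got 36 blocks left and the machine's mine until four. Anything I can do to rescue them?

Yes, most should be rescuable with a soak. Spleen is full of blood and turns brittle when over-dehydrated, so the mouse programme has probably dried it out while the gut coped. Your fixation sounds fine.

Trim gently until the tissue is fully exposed, then lay the blocks face down on melting ice with a little water for 15 to 20 minutes. Blot and cut slowly and evenly at 4 µm. Discard the first section or two and collect the next few, because the water only penetrates a short way, and soak again when the chatter returns. Skip freezing spray, which can make the cracking worse.

Try three blocks first, giving one the ice soak, one five minutes in water at about 37 °C before icing, and one ten minutes in roughly 10% glycerol or dilute fabric softener before a rinse and icing. Face the others while you wait, then use whichever works best in rolling batches of six. At five minutes each you have three hours of cutting, so set stubborn ones aside, and mix the treatment groups across batches.

If soaking makes no difference, suspect vibration, which hard tissue can bring out even when gut cuts well. Tighten the cassette and blade clamps, clear any wax behind them and check the clearance angle against the holder's recommendation, often about 5 degrees. Going to 5 µm may also help, but keep one thickness throughout if you're measuring melanomacrophage centres or counting cells.

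For the worst blocks, try five to ten minutes in about 1% ammonia water, then rinse and chill, testing first if you plan immunostaining. Any that still shatter can sit on wet gauze in the fridge overnight for another session. Take spare slides whenever a block is ribboning well.

For the next batch, process spleen separately in 3 mm slices, with about 30 minutes per station and wax no hotter than 60 °C.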